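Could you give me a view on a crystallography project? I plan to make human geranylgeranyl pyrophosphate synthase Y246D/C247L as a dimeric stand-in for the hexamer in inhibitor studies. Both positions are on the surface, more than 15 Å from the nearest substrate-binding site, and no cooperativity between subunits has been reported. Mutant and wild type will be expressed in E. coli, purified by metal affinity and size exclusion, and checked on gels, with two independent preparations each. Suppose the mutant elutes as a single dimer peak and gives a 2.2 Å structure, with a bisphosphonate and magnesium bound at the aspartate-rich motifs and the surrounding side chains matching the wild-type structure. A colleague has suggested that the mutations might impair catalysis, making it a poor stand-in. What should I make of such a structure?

Let's sketch the hexamer as three dimers, with a complete active site inside each subunit's helical bundle. The dimer is the usual working unit in this enzyme family, so separating the dimers need not disturb the chemistry. To impair catalysis, our substitutions would have to spoil the fold, shift the metal-binding residues or remove something that neighbouring dimers contribute.

We can weigh each route against what we have. Both positions are on the surface and more than 15 Å from a substrate site, making a direct effect unlikely. A single dimer peak and a 2.2 Å structure argue against misfolding. The absence of reported cooperativity is weaker evidence, but gives us no reason to expect dependence on the hexamer. Most tellingly, magnesium and bisphosphonate bind at the aspartate-rich motifs with the surrounding side chains in their wild-type positions, which is much the same arrangement that holds the allylic substrate's diphosphate.

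Could turnover still change through loop motion or product release? It could, since a crystal structure does not measure rates. However, even a severalfold change in turnover would not invalidate a binding pose. To mislead us, the mutations would have to reshape the pocket, and at this resolution we would expect to see a meaningful rearrangement there. Your colleague's concern is therefore possible in principle but unlikely to matter for this use.

We should take the structure as good evidence that Y246D/C247L is a sound dimeric stand-in for studying how inhibitors bind at this site, and go ahead with using it to interpret contacts and guide design. It does not itself establish wild-type kinetics or affinities. If we also want to report potencies from the mutant, we can compare activity and inhibition with the wild-type preparations we already have, but the structural conclusion does not need to wait for that.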